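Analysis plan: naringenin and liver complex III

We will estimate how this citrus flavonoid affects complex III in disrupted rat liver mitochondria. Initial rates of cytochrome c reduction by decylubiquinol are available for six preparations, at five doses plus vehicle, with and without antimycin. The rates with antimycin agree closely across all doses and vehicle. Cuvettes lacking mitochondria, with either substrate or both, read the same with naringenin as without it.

Activity will be calculated by ordinary subtraction. That calculation can mislead when a redox-active compound moves electrons outside the enzyme and raises the antimycin-insensitive rate, because the difference then shrinks even if the total is unchanged. Here the insensitive rate is flat across doses, and naringenin has no effect without mitochondria. Any loss in the difference will therefore reflect a fall in the total.

1. For each preparation and dose, we will average technical replicates and subtract the rate with antimycin from the rate without it.
2. We will express this activity per milligram of protein and calculate its change from the same preparation's vehicle.
3. We will plot the mean changes against dose with 95% confidence intervals, treating the preparation as the independent unit.

A dose-dependent decline will be reported as support for inhibition of complex III over the tested range. If the intervals include zero, we will state how large an effect they still allow. The existing controls are sufficient, and no further work on side reactions is planned.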